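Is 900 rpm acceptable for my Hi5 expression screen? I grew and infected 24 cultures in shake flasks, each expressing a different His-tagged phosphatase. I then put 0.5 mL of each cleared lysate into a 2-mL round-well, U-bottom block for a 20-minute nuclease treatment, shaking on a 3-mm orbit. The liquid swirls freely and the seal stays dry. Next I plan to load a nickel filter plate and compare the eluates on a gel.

Yes, carry on. Speed becomes a concern when living Hi5 or swollen, infected Sf9 are cultured in that kind of block. They settle below roughly 1,200 rpm on a 3-mm orbit, which compromises amplification and expression even if healthy Sf9 thrive.

Your cells made their protein in flasks, and the block holds only cleared lysate, so there are no cells to keep suspended. A visible swirl is enough to distribute the nuclease. Finish at 900 rpm, purify as planned, and load eluate amounts corresponding to equal culture volumes.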